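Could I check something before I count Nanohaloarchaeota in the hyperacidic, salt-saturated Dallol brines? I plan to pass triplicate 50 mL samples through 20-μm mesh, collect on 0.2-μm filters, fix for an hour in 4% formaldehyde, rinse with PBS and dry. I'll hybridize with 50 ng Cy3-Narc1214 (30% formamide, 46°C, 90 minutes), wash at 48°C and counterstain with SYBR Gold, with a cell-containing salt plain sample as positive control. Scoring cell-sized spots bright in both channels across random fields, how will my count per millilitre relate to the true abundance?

I first ask what else will end up on that filter. Dallol brines are loaded with salts, iron and silica, and can carry tiny rounded mineral grains in the same size range as Nanohaloarchaeota. The mesh won't remove them. PBS will dissolve halite, but amorphous silica will remain, and neutralizing residual acidic brine can precipitate fresh iron phosphates and hydroxides. Such particles can autofluoresce or adsorb both SYBR Gold and the oligonucleotide, so brightness in two channels isn't two independent proofs of a cell.

How much would it take to matter? If I assume roughly 200 mm² of filter and a 0.01 mm² field, one false spot per field gives about 400 apparent cells per millilitre. That would be trivial in a dense community, but these brines may contain few cells or none, so minerals could easily supply the entire count. The salt plain control wouldn't cancel this error. It has abundant real cells and different chemistry, and shows only that hybridization can work.

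I also expect some losses, because the smallest cells can pass 0.2-μm pores and poorly fixed halophiles can burst in PBS. These could remove a substantial fraction of any real population, but they wouldn't offset a mineral background in any predictable way.

So I expect your count to overestimate the true abundance, possibly by orders of magnitude, and to be positive even if Nanohaloarchaeota are absent. I'd run pieces of the same brine filters with Cy3-NON338, without probe, and with neither probe nor stain, and spike some brine with fixed salt plain cells to measure recovery. I'd then examine the actual fluorescent spots by SEM with elemental analysis and seek matching 16S sequences alongside extraction blanks. If the nonsense probe gives similar counts, I'd report the group as not detected above background.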